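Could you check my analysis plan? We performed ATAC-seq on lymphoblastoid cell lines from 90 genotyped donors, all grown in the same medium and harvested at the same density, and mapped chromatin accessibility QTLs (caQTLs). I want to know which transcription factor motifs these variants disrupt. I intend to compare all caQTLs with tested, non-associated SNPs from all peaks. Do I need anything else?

Your lines all represent one cell type, so your plan is sound. Pooling peaks causes trouble in mixed tissue, where a factor specific to one cell type is drowned out by variants acting in the others. There you would restrict both caQTLs and controls to each cell type's open regions, but here that offers little. Score both alleles for each motif, run Fisher's exact test on caQTL versus control and altered versus unaltered, and correct across motifs. Group similar motifs, and check the leading candidates against binding data.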